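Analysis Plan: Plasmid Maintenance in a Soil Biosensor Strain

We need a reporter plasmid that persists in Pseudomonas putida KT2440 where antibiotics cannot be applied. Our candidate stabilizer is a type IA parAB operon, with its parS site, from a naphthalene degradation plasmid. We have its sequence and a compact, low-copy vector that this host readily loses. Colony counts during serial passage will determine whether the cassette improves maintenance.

The conventional comparison of a direct clone with its empty vector risks a false negative. ParB can spread several kilobases from parS and silence replication or marker genes, offsetting the benefit of partition. Terminators do not stop it.

We will therefore place one symmetric, high-affinity lac operator on each side of the complete cassette and add lacIq to the backbone. The extra repressor is essential because bound LacI forms the barrier. The origin, replication genes, marker and reporter will lie outside the operators, and media will contain no lac inducers.

Empty and cassette-bearing vectors, each with and without lacIq, will be passaged unselected in three independent cultures. The endpoint is the plasmid-bearing fraction of colonies on nonselective agar at 0, 20 and 40 generations. The primary contrast is cassette versus empty vector when both carry lacIq. A benefit seen only with lacIq will suggest that spreading masked partition.

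Support for this design is limited to E. coli, and blockage is inferred, so we will run every control in P. putida and check copy number by qPCR.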